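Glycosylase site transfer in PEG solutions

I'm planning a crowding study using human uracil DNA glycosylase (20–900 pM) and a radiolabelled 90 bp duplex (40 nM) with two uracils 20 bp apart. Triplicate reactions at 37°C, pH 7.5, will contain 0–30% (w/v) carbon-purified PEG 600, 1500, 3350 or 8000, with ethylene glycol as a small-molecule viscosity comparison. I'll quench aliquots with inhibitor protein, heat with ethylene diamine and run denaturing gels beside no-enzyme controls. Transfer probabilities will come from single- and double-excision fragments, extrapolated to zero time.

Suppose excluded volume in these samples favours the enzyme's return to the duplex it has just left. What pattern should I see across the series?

Your readout measures the chance that an enzyme which removes one uracil also removes the other before escaping. More frequent return raises that chance, even if overall turnover slows. The large DNA excess and zero-time extrapolation keep independent second encounters from contributing much.

PEG could also act chemically, by changing water activity or interacting weakly with the enzyme or DNA. To explain the trend, though, those effects would need to rival excluded volume and grow with chain length. At equal weight concentration, your PEGs supply nearly the same amount of repeat unit, so chemical effects should be broadly similar, and carbon purification reduces impurities. Ethylene glycol offers a further check on chemistry, although it cannot match the bulk viscosity of the larger polymers. I would not expect this to overturn the pattern.

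You should see transfer probability rise with PEG concentration, with more double-excision relative to single-excision product. At matched concentration, the increase should be greatest for PEG 3350 and 8000, smaller for 1500 and 600, and slight or absent for ethylene glycol. The largest polymers may converge at high concentration, as the effect of chain length levels off and transfer approaches its ceiling.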